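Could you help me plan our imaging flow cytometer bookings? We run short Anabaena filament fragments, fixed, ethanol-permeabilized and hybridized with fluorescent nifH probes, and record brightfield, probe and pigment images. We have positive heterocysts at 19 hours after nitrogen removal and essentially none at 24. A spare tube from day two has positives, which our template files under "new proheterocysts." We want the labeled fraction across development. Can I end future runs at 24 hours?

Such data can arise because probes must cross an envelope that changes with age. Newly finished heterocysts probably resist ethanol permeabilization, while older ones become leakier. Labeling can therefore vanish and return, whichever instrument reads it.

Keep your day-two booking, and collect at 19, 24, 30, 38 and 48 hours. After fixation, use 70% ethanol for an hour at room temperature, 3–5 hours at 4°C, and a final hour at room temperature.

Next, rebuild the template, because those late positives may be mature. Find cells with low pigment fluorescence, then separate them by envelope thickness without consulting the probe image. If your cytometer cannot resolve the envelope, score an aliquot on a microscope. Set thresholds from unprobed cells of each stage, and report positives divided by total cells for every stage and harvest.

Include a ribosomal RNA probe and an independent nifH assay before calling the dip repression. The permeability explanation is inferred, and your timing may differ. The cells that recover may also represent only the older heterocysts.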